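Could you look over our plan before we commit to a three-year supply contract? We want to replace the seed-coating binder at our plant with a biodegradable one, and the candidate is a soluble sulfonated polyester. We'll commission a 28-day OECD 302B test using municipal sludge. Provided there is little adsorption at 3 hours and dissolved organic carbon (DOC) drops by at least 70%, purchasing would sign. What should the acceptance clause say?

Base acceptance on oxygen uptake. In activated sludge, a polyester of this kind can meet both your conditions while only about a third biodegrades. DOC counts any carbon leaving solution, including losses after the 3-hour check.

Have the laboratory measure oxygen uptake and DOC in the same sealed pressure-sensor bottles, with NaOH traps, sludge blanks and ample headspace oxygen. Ask for DOC loss to be reported as removal. Make signing conditional on blank-corrected oxygen uptake reaching 60% of the binder's theoretical or measured chemical oxygen demand within 28 days.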